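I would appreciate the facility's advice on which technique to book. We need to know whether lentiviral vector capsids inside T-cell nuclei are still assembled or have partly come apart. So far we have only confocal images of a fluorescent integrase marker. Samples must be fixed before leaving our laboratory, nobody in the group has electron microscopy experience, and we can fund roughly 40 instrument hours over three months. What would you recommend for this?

I would book correlative light and electron microscopy (CLEM) with electron tomography, run by facility staff. Your integrase marker locates the particles, and tomography shows whether they are cones or broken shells. Even super-resolution fluorescence cannot establish that, and nuclear capsid staining is confounded by epitope masking.

1. Spend about 6 confocal hours finding a dose and time point giving several spots per nucleus, because each section samples little of it.

2. Agree on fixation with the EM staff and your biosafety officer. A usual starting point is 4% formaldehyde with 0.1 to 0.2% glutaraldehyde, without detergent, followed at the facility by high-pressure freezing and fluorescence-preserving embedding.

3. Use about 10 hours for a pilot on 250 nm sections, confirming that fluorescence survives and that cones are recognizable in control virions.

4. Put the remaining 24 hours into one or two conditions.

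Expect tens of particles at best, enough to describe major disruption but not small lattice defects or precise proportions. Start early and ask whether preparation is billed separately, as it can take weeks.

If staff support is unavailable or the pilot fails, seek an EM collaborator. For comparing many conditions, confocal capsid staining is more practical, although it shows capsid retention rather than intactness. In T cells, masking can mimic uncoating unless you both displace CPSF6 with PF74 before fixation (15 µM, 2 hours or the shortest effective pulse) and extract with ice-cold methanol for 10 minutes afterward. Pilot this in your cells, checking nuclear spot counts against DMSO in case spots are lost. PF74 can itself open capsids and move them out of nuclear speckles, so keep it out of CLEM samples and any others used to judge integrity or location.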